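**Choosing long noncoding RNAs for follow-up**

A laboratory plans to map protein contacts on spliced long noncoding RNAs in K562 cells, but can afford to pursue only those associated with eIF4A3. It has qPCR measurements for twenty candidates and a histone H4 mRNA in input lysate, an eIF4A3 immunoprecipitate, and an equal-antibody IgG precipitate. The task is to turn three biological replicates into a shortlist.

RNA reaches the pellet through both protein binding and nonspecific sticking. Histone messages can take either route, because eIF4A3 and Casc3 bind weakly to intronless RNAs as a class. A cutoff based on H4 may therefore discard real candidates.

Instead, calculate each candidate's enrichment as 2^(Cq_IgG − Cq_IP), using the same amplicon and equal lysate volumes. Shortlist those consistently above IgG, and rank them by percent input. Findings for individual intronless RNAs differ among laboratories, so test H4 locally: it qualifies as negative only if recovery approaches IgG and is unaffected by eIF4A3 depletion.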